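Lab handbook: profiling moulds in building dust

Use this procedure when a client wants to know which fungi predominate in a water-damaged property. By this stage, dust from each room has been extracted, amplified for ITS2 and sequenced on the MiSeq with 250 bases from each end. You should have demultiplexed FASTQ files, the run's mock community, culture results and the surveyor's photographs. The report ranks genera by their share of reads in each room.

1. **Remove primers and read-through, and review both read directions for every sample.** A quality cliff or broadening quartiles in certain rooms can reflect the moulds present. Minor taxa may give no warning.

2. **Always window-trim before filtering.** Use Trimmomatic PE with SLIDINGWINDOW:5:20 and retain only the paired outputs. This shortens each read at the first five bases with a mean quality under 20. It is the critical step, because some moulds, such as Trichoderma, can yield reads that turn unreliable halfway along. Standard processing rejects them during filtering or merging, so the mould covering a wall could be absent from our report. Do not simply increase maxEE, as the damaged ends would still hinder merging.

3. **Filter, learn errors, denoise and merge, in that order.** Set filterAndTrim to truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. ITS2 has no fixed length, and all software used must handle reads of differing lengths.

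4. **Record the percentage of raw pairs left after each stage.** Investigate any room with exceptional losses, since the missing reads may belong to one genus.

5. **Make a second table with step 2 skipped.** Work out log2(trimmed relative abundance / untrimmed relative abundance) per genus and room. List newly found genera separately because their ratio is undefined. Read the counts alongside, as one mould's recovery pushes other percentages down.

6. **Confirm that long amplicons remain.** With the default 12-base overlap, a 370-base amplicon needs mates totalling 382 bases. Where trimming leaves too little, soften it, concatenate the pairs or analyse only forward reads.

7. **Cross-check the mock, cultures and photographs before signing off.** The mock should include expected indoor moulds. If it was blended by DNA mass, allow for differences in genome size and ITS copy number. This check matters because the window settings are only a working choice, and it is not established why the collapse occurs or how many fungi and instruments it affects.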